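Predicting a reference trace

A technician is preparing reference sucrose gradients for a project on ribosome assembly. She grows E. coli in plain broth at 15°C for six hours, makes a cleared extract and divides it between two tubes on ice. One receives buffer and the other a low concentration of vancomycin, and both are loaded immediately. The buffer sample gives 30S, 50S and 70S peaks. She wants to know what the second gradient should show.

Gradient peaks represent particles present in the cells at harvest, plus any changes made in the extract. When living E. coli spend about a doubling in vancomycin at 15°C, an additional particle can appear near 40S, possibly through lysis, and be mistaken for a 50S precursor.

Here, however, the antibiotic was added after extraction. No growing cell encountered it, and its cell-wall action has no bearing on ribosomes already in a tube. The ordinary prediction therefore holds. She should expect the same 30S, 50S and 70S peaks, and can simply overlay the two traces.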